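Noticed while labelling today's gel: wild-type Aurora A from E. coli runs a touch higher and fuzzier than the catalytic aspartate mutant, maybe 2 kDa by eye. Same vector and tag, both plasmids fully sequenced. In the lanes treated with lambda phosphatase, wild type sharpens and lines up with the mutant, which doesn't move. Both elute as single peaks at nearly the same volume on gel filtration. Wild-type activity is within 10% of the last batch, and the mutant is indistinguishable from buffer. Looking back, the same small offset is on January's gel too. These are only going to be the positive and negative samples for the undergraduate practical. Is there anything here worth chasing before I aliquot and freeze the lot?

There's nothing to chase, so go ahead and freeze them. Wild-type Aurora A autophosphorylates at several sites while being expressed in E. coli, giving a slower, fuzzier band, whereas the catalytic mutant can't. Your lambda phosphatase lanes have already confirmed that explanation, and the gel filtration, activity and January gel all point to a normal, reproducible prep.

For the freezing:

- Keep the wild-type stock phosphorylated, since the activation loop phosphate (Thr288 in human) supports its activity. Don't pool any phosphatase-treated leftovers with it.
- Use the storage buffer that worked last time, typically with about 10% glycerol and 1 mM DTT or 0.5 mM TCEP.
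- Match the two concentrations so that students pipette the same volume of each.
- Snap-freeze single-use aliquots, with a few spares, and store them at −80 °C. Thaw one pair shortly before the practical and run the class protocol to set the dilution.

If the students will run these on a gel, mention the offset in the handout so that they don't mistake the mutant for a truncation. Today's gel would also make a good exercise: ask why a single substitution appears to remove 2 kDa, then show them the phosphatase lanes.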